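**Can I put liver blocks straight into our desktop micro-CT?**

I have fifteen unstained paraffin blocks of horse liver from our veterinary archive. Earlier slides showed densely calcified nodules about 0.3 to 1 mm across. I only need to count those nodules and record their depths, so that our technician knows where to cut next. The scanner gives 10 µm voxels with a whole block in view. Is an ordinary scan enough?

Yes, scan the blocks as they are. Your targets are calcified, and mineral absorbs X-rays much more strongly than either tissue or wax. Even the smallest nodules will span about thirty voxels.

Liver in paraffin becomes troublesome when you need fine soft-tissue features, such as sinusoids, whose walls barely differ from the wax around them. For that job you would first try narrow cores with long exposures, drift correction and phase retrieval. If they stayed indistinct, you would freeze-dry fixed, unstained tissue, scan it, and embed it afterwards for histology, accepting that it might shrink to roughly a third of its volume. Counting mineral deposits calls for none of that.

Secure each block, run a standard absorption scan, threshold the bright objects, and measure their depths from the cut face. The surrounding liver may look almost featureless, which will not affect your count. Performance does differ from lab to lab, so have your technician cut to one predicted nodule in the first block and confirm its position before you do the rest.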